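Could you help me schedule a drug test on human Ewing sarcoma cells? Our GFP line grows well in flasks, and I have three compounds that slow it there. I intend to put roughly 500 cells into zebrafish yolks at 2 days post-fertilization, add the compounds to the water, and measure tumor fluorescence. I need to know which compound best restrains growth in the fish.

Most people would simply compare final images, but your untreated tumors might be disappearing. Yolk grafts can expand, stall, or shrink, and Ewing sarcoma can almost vanish there while growing in the perivitelline space.

Timing matters too. At 31 °C, one mouse melanoma model reaches roughly 170% of baseline in three days (250% for tumor-repopulating cells), then plunges at 5 to 6 days post-fertilization. Dexamethasone blocks this, implicating host immunity.

Because outcomes vary among labs, first photograph untreated grafts daily at both sites, at one temperature. There may be no peak. Test compounds where and when controls actually grow.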